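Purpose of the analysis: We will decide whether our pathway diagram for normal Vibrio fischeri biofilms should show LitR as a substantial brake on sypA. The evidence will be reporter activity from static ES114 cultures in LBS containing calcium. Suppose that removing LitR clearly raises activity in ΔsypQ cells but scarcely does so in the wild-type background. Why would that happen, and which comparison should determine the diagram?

This pattern is real: an approximate doubling without sypQ almost vanishes with the locus intact. Nobody knows why. Stress or feedback in the double mutant, and highly active biofilm cells escaping sampling or lysis, are untested possibilities. We will try whole-culture harvesting, itself unproven here, on all four strains, including adherent growth. We will verify lysis microscopically, normalize to protein and require signals clearly exceeding a promoterless control. If fold effects then agree, the nonclumping pair will determine the diagram. Otherwise, the intact pair's whole-culture result will.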